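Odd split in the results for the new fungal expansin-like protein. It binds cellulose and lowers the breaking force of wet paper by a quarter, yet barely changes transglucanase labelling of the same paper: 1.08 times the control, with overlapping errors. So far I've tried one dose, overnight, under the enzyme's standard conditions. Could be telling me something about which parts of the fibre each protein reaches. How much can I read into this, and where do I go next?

You can say that the protein weakens paper without detectably increasing labelling under one set of conditions, but not yet that the two proteins reach different sites. Your idea is plausible, though. Wet strength depends heavily on contacts between fibres, whereas labelling depends on accessible cellulose chains, so loosening those contacts might expose very little new substrate. Check the confidence interval on that 1.08 too, since it may still allow a useful effect.

My first suspicion is that the overnight assay has plateaued, hiding a difference in rate. Run it with and without the protein for 0.5, 2, 6 and 20 hours, at your usual enzyme dose and a fifth of it, with about four replicates. Work out the fraction of label incorporated, because if the acceptor is running out, extra accessibility will barely register.

The standard pH could also hide an effect. Bacterial expansin can stimulate the transglucanase HTG clearly at pH 4.5 yet barely at the enzyme's optimum of 5.5. That may not hold for your pair, so compare labelling with and without your protein at pH 4.5, 5.5, 6 and 6.8. Use the pH giving the largest reproducible ratio after blank subtraction, with signal well above background.

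Next, check that the protein works under the labelling conditions. Repeat the breaking test in that buffer, at the same temperature and protein dose per milligram of paper. If the weakening disappears, pretreat the paper under the conditions that worked, then rinse and label it without drying, which can close up newly opened surfaces.

Then try a tenth, one and ten times your present dose, stock permitting, since too little may do nothing and too much may occupy the sites the enzyme needs. Keep BSA in all the labelling reactions, and include a matched BSA control in the breaking test.

If labelling stays flat in the linear range, across pH values and doses, while identically treated strips weaken, you have a real separation of the two effects. To explore location, use a fluorescent acceptor and a differently tagged version of your protein for confocal imaging, and look at the torn edges. More intact fibres pulling out would favour action at fibre junctions, although light microscopy won't resolve individual microfibril sites.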